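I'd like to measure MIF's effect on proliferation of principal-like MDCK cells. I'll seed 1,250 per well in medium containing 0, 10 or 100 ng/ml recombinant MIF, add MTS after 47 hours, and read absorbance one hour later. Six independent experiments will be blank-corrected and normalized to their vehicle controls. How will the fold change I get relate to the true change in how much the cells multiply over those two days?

Your fold change should approximate the ratio of how many times the cells multiplied with and without MIF. Every well starts with 1,250 cells, so the starting number cancels. If controls expand fivefold and treated cells sixfold, you should read about 1.2.

Would the assay compress that? Assuming a 96-well plate and a doubling time of roughly a day or a little less, you will finish with something like 5,000 to 8,000 cells per well. That is below confluence, and one hour with MTS should be within the linear range. Subtracting the blank removes the background that would otherwise pull the ratio towards one.

I do have to remember that MTS measures reducing activity, so this assumes similar activity per viable cell. MIF would need to shift that activity or initial attachment by an amount comparable to the growth effect to mislead you. That matters most for differences of a few percent, whereas a real change in division rate compounds over two days. A parallel nuclear count would settle a marginal result.

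The number is not the fold change in division rate, though. In my example, 20% more cells means about 2.6 doublings against 2.3, which is only an 11% faster net growth rate. The base-two logarithm of your ratio gives the extra doublings directly. Report it as relative viable cell number at 48 hours, estimated by MTS, and analyse the log ratios from your six experiments.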